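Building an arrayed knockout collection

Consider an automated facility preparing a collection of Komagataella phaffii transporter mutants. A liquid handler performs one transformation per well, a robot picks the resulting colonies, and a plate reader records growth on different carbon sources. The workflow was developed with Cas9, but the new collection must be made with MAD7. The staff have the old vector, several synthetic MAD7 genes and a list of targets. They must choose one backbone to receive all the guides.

The first component to reconsider is the nuclear localization signal (NLS). Exchanging only the nuclease usually carries over a C-terminal SV40 signal, and every well then inherits its weakness. In this host, human-codon MAD7 can disrupt genes over ten times more often with the NLS of the native Set7 protein.

Begin with a reading frame comprising a start codon, human-codon MAD7, a single C-terminal Set7 NLS and a stop codon. Then lay out a grid in which each available coding sequence carries either Set7 or SV40. The grid matters because human optimizations can differ severalfold, and a change of gene can even reverse the preferred signal. Host codon optimization frequently eliminates editing and depresses transformant yield. Toxicity is a possible but untested cause, so neither stronger promoters nor extra signals should be presumed helpful.

Use the developer's E. coli guide scaffold between ribozymes. Select 21-nucleotide spacers beside protospacer adjacent motifs that start with three thymines, as cytosine-initial motifs hardly work. Provide two or more guides per target, since some are inactive.

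Calibrate the grid on GUT1 with identical guides across constructs. Count transformants, have the robot pick 40–70 per construct at random, and identify poor glycerol growth with the plate reader. This calibration is necessary because the advantage of Set7 has been established only narrowly.

Next, measure the best backbone's disruption frequency, p, at several transporters. Set the picking depth to ln(0.05)/ln(1−p), rounded up, for a 95% chance of a hit. A frequency of 20%, for example, requires 14 colonies. Sequence each mutant before banking it, expecting about a third of edits to preserve the reading frame.

Even with the best backbone, a shallow pass with single guides may miss most genes. Cas9 remains preferable wherever licensing and target sites permit it.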